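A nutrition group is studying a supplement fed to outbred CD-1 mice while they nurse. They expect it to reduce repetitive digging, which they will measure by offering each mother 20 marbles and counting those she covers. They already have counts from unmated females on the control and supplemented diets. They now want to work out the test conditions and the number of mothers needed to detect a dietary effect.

A count cannot fall below zero, so no treatment can lower the mean by more than the control mean. The design follows from what determines that mean.

In C57BL/6J mothers, it is chiefly the litter. Dams with pups bury about one marble in either home or novel cages, and separation raises the count. The evidence is narrow and does not cover CD-1 mice, so pilot untreated CD-1 dams under both conditions.

Call the pups-present mean P and the separated mean S. Testing with pups allows a decrease of at most P, which may be nearly nothing. Testing alone offers roughly S − P. If the supplement removes a fraction f of that range, the expected difference is d = f × (S − P).

With n dams per group, the difference has standard error SD × √(2/n). For 80% power at a two-sided 5% level, d must be about 2.8 standard errors. Rearranging gives n ≈ 16 × (SD / d)². At a given SD, halving the range quadruples the animals required.

The unmated females cannot supply f, S, or the dose. Repeated low-dose citalopram, for instance, can remove nearly the whole range in separated C57BL/6J dams while doing nothing in nulliparous females. Choose the supplement dose in nursing animals.

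To measure S consistently, use a fixed day and litter size, such as day 10 and six pups. Place the dam alone on 5 cm of sawdust, with her pups warm in another room and inaudible. Allow 30 minutes, add 20 marbles, and count those at least two-thirds covered after 20 minutes, always with the same separation time.

Confirm that control-diet dams remain well above the floor. Because sluggishness also lowers counts, compare rotarod and activity within reproductive state. Any claim of state-dependent response needs nulliparous controls and a state-by-diet interaction test. Removing litters at birth controls for pregnancy without disentangling lactation from pup contact.

The resulting estimate describes burying during pup separation. If pups must remain and P is near zero, choose a different outcome.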